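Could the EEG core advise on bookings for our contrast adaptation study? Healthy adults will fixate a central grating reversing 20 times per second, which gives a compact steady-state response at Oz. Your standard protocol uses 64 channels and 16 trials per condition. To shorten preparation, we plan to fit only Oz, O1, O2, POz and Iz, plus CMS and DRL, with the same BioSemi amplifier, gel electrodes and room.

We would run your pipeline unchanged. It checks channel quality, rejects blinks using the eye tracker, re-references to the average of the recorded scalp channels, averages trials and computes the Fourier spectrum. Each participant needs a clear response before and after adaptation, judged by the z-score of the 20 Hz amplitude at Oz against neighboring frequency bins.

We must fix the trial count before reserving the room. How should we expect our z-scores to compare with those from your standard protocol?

The step that changes meaning with five electrodes is the average reference. Across 64 channels, a compact occipital response contributes little to the average, so Oz keeps perhaps 90 percent of its amplitude. Your five sites all sit over the response. If the four neighbors carry 50 to 70 percent of the Oz signal, subtracting the average leaves only 25 to 40 percent. I would therefore expect amplitudes around a third of our usual values.

If the noise stayed the same, recovering that loss would take about nine times as many trials. But your z-score compares the peak with neighboring frequency bins, and those undergo the same subtraction. Much of the background near 20 Hz is shared by electrodes a few centimeters apart. Assuming correlations of 0.8 to 0.9, about 30 to 40 percent of the noise amplitude would remain. Signal and noise then shrink by similar factors, and a particularly focal response could even come out ahead.

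That leaves me wondering about noise that does not cancel. Amplifier and gel contact noise should be roughly a tenth of the background EEG amplitude at this frequency, so they should remain minor even after the subtraction. Neck muscle activity at Iz could matter more, since Iz now supplies a fifth of the reference, but I would expect that to affect the occasional tense participant. Losing the frontal electrodes costs you nothing in blink rejection, because the eye tracker handles it.

Adaptation will probably weaken the response, making that condition the limiting one. However, provided its scalp distribution stays similar, the proportional loss will be the same with either montage, so it gives me no reason to add trials specifically for yours.

I expect z-scores broadly comparable to our standard ones, despite much smaller peaks in microvolts. I am fairly confident there will be no severalfold drop across the group, though individuals will move either way depending on how well their response centers on Oz. Go ahead with the five electrodes and book for 16 trials per condition.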